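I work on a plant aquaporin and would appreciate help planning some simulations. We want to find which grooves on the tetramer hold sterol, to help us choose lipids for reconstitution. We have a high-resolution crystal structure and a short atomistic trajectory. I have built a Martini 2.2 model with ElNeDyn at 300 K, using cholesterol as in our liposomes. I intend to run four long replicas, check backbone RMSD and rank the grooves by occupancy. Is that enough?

Add a pilot run to check side-chain orientations before you spend your allocation. Your network will preserve the backbone even if a bulky residue rolls out from the core into the bilayer and remodels a sterol groove. All four replicas could then agree on a wrong occupancy. The evidence for this comes from one residue position in animal transporters, so I cannot say whether aquaporins are affected. This plan will let you find out.

1. Go through each candidate groove, including subunit interfaces and lipid sites in other aquaporin structures. Note the large residues lining or flanking it, especially tyrosine, phenylalanine and tryptophan.

2. Convert your crystal structure and atomistic trajectory to beads. Let x be the distance from each side chain's outermost bead to a core backbone bead in the same subunit. Take x₀ from the crystal and the standard deviation σ from the trajectory.

3. Run a coarse-grained pilot for a few microseconds, following x in every subunit. Mark residues that abandon their reference orientation and remain among the lipids.

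4. Select a marked residue for restraint only if experimental structures and atomistic sampling consistently place it inward. Extend your short trajectory if it is inconclusive. Stable residues and naturally mobile ones need nothing.

5. Give each selected residue the potential V = ½k(x − x₀)² in all four subunits. Because x is internal, the tetramer can still move freely. Try k ≈ RT/σ², roughly 1000 kJ/mol/nm² if σ is 0.05 nm. Refine it to reproduce the orientation, without regard to sterol binding.

6. Begin again from the crystal orientation. Make sure the restraints remain active for all of production, since a residue released after equilibration can simply flip again.

7. Verify x in the finished runs, and report occupancies with and without restraints. Nearby sites could rise or fall, while distant ones should barely change.

You can then rank the grooves, accepting that an intact one may really bind little sterol.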